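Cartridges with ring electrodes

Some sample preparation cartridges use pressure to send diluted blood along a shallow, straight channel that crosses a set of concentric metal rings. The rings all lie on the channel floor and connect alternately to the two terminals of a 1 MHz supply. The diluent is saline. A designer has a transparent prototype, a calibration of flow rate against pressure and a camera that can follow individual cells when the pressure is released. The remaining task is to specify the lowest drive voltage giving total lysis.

All the rings lie in one plane, so the field peaks at their rims and weakens over the middle of each band, just as it does with straight fingers. In saline, negative dielectrophoresis steers undisturbed cells into these refuges. Releasing the pressure therefore protects cells that would rupture while crossing successive rims, and may make a sound cartridge appear useless.

Calibration should instead proceed under sustained pressure. Convert flow rate Q to mean speed using u = Q/(width × height), beginning around 1–2 mm/s. Establish that cells pass through unpowered, then energise at the highest setting. After several residence times, each equal to channel length/u, compare upstream and downstream images. Success requires a populated inlet, an empty outlet and no trapping between them. Removing power should restore the outgoing cells.

Let the cartridge cool, and repeat in decrements of about 1 V until cells escape. The preceding setting is the threshold for that speed and geometry alone, so cover every intended pressure. Exclude runs whose outlet approaches 50 °C. Count cells in the collected liquid too, particularly with deeper channels, where some may pass above the strong field.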